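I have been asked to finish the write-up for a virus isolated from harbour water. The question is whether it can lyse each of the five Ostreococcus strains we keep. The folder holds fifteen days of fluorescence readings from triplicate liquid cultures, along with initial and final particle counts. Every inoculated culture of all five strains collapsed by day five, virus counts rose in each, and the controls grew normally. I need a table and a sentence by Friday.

There are no negatives in this panel. Liquid screening misleads when a surviving strain is called resistant, since the same virus might clear it in soft agarose. Had anything survived, I would have run both formats side by side. Here every strain has already lysed, with healthy controls and rising virus counts, so plates could not add a host to the list. I will divide infected by control fluorescence as usual, tabulate the results and write that the virus lysed all five strains in liquid culture.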